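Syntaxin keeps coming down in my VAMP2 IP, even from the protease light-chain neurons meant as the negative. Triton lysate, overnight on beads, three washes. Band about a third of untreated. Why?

My best bet is that surviving VAMP2 is binding syntaxin after lysis. SNAREs assemble readily in Triton, and overnight incubation lets a small uncleaved pool collect plenty. Cut binding to one or two hours at 4 °C. Better still, lyse in hot 1% SDS, boil, and dilute tenfold into Triton as a background control. To measure pre-existing ternary complexes, lyse directly in SDS sample buffer and compare boiled with unboiled lanes, looking for high molecular weight syntaxin bands that disappear on boiling.

Next is incomplete cleavage, since untransduced neurons keep their VAMP2 and assembled complexes resist the protease. Blot the input for the toxin's substrate, and if more than about 10% remains, raise the dose or allow a few more days. Check the serotype too: BoNT/A and E leave VAMP2 intact, while tetanus and BoNT/B leave an N-terminal fragment that can still bind syntaxin and may be captured by your antibody. Even with SNAP-25 fully cleaved, syntaxin and VAMP2 can stay paired in boutons, so BoNT/E neurons are not a true negative, though that pairing may not survive Triton.

Syntaxin also sticks to beads. If it appears with control IgG, preclear, wash five times with 300 mM NaCl, and move the beads to a fresh tube before eluting.

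I would run the input blot, IgG control and short versus overnight binding together. A band that grows overnight relative to captured VAMP2 points to assembly in the tube. If it stays ambiguous, mix lysates separately expressing tagged VAMP2 and tagged syntaxin, since any association between those must have formed after lysis.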